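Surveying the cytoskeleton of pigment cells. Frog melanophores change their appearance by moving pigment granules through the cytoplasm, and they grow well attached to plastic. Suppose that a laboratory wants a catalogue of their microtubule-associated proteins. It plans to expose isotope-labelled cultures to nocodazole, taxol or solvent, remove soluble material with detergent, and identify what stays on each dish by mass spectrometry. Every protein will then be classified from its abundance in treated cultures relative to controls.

A hasty catalogue could list dynein as unrelated to microtubules because it fails to disappear with them. Detergent leaves nuclei and other insoluble structures behind, and these can acquire proteins during treatment. Thus nocodazole can deplete tubulin while enriching dynein, dynactin, BICD2 and LIS1, apparently through their transfer to the nuclear envelope. Abundance in the residue reflects the balance over every surviving structure. The fractionation evidence is limited to a single human line, so the behaviour of frog cells must be checked directly.

Begin by finding a nocodazole treatment that leaves only a few stable microtubules on staining, with 6 µM for one hour as the first attempt. Treat parallel cultures with solvent and with 6 µM taxol for 30 minutes.

Next, extract at 4°C for five minutes in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, containing 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Collect the remainder in 8 M urea. Successful depolymerisation is judged from reduced tubulin and EML4 or MAP4. Dynein serves neither for this purpose nor as a loading standard.

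Combine labelled samples equally and obtain normalised log2(drug/solvent) values from replicates. Order the proteins by nocodazole depletion, assess microtubule annotation in a moving window of ten, and place the boundary where enrichment is absent for ten successive windows. Taxol enrichment is optional support, since that drug dislodges some true binders.

Then read the opposite end of the ranking. Subunits that increase together suggest a relocating complex. Locate candidates from both ends by microscopy, with and without nocodazole, in whole and extracted cells. For those that increased, examine the edge of the nucleus first, followed by any retained pigment granules.

The finished catalogue should distinguish depleted, relocated and unresolved proteins. None should be labelled a non-binder, because weak associations can wash out.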